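Which cells does an assay overlook? After heavy viral gene delivery, some of the brightest sensory neurons lose the Nissl stain used to identify neurons, possibly because overexpression disturbs protein synthesis. Count only stained cells, and you underestimate delivery.

Or take inflamed macrophages, whose mitochondrial oxidants are measured as fluorescence from a whole well. Cells that burst stop contributing, so the response looks too small. The mechanisms differ, but both measurements omit cells that were hit hardest.

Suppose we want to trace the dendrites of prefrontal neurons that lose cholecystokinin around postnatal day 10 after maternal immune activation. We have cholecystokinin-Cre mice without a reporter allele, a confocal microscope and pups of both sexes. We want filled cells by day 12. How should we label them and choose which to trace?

Our treatment removes the identifying signal, and selection by such a signal favours the least changed cells. Trace only cholecystokinin-positive neurons, and you might wrongly declare the dendrites normal. Unlike burst macrophages, however, our missing cells can remain intact, like those unstained sensory neurons. We need another handle on them.

It happens that neurons recently deprived of the marker's transcript and protein can still contain Cre. Perhaps the protein lingers, or faint transcription continues. So stain pups from treated and control litters for Cre and cholecystokinin on day 9. If treatment increases the marker-negative fraction without reducing total Cre counts, inject a fast, Cre-dependent herpes simplex vector at that age. On day 12, trace labelled cells regardless of marker, and classify them afterwards.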